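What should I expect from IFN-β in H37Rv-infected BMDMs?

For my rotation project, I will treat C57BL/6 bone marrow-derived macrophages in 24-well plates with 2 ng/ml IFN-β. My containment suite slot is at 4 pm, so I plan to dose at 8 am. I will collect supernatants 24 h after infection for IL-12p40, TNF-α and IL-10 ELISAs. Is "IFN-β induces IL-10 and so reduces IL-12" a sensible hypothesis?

Add a set of wells that gets IFN-β at the moment of infection, and write a separate prediction for it. Your hypothesis fits those wells, where you can expect to lose around two-thirds of the IL-12p40, with TNF-α falling too. Your 8 am wells will go the other way. With an 8 or 12 h head start, this dose raises IL-12p40 and gives a weaker rise in TNF-α. IL-10 increases on all these schedules, which is why arguing from IL-10 misleads you.

I would run it like this:

1. Plate one macrophage preparation into replicate wells for three schedules.
2. Add 2 ng/ml IFN-β at 12, 8 or 0 h before infection. For your slot, that means 4 am, 8 am and 4 pm, so try to book a later one.
3. Give matching control wells vehicle at each time, and keep any washes or medium changes the same throughout.
4. Infect every well, including those controls, in one session.
5. Harvest 24 h after infection, regardless of when you dosed, and measure all three cytokines.
6. Divide each treated value by the mean of its own control, keep the schedules apart, and repeat with fresh preparations.

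Be careful about writing "IL-12" in your report. Pretreatment raises p40 without producing detectable p70, so any claim about the bioactive cytokine needs a p70 assay.

You can say that suppression at 0 h is mainly mediated by IL-10. The reason for the increase is still open, with priming of the antibacterial cytokine response and reduced IL-10 sensitivity both candidates.

Rewrite your hypothesis to predict more IL-12p40 after morning dosing and less after dosing at infection, and run them side by side.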